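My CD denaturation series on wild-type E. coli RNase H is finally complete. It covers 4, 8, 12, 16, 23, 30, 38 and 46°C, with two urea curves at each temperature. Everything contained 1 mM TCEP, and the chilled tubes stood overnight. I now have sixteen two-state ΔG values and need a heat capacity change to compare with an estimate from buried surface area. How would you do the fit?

Set aside 4, 8 and 12°C before fitting. Below 15°C, this protein's apparent ΔG levels off through a cysteine-dependent effect that TCEP does not prevent, so fitting everything biases ΔCp low.

Fit the five warmer temperatures, in kelvin, to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], where ΔHs is the enthalpy at the stability maximum, Ts. Extrapolate downward, then exclude and report the cold range lying systematically above the curve beyond replicate and prediction uncertainty. Restore points that agree. ΔCp should climb and then settle as you raise the cutoff.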